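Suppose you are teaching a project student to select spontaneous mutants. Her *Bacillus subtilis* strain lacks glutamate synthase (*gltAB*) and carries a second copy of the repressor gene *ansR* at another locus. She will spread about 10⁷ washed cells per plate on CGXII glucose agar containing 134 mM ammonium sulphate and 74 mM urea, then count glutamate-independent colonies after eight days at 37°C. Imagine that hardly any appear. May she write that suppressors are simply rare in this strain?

Let's recall when a nearly bare plate misleads us. If you spread about 10⁷ cells of a *B. subtilis gltAB* mutant on ordinary C-Glc agar, with 25 mM ammonium sulphate, you get no suppressors in eight days. Yet a bypass is within easy reach. Give the cells about five times the ammonium, preferably with urea, and up come the colonies. So anyone who blames the genetics after using only the ordinary recipe has spoken too soon.

Now look at her recipe. She already has 134 mM ammonium sulphate and 74 mM urea, the very conditions we would have sent her to. Her cell number, temperature and incubation time are right as well.

Then look at her strain. The bypass brings ammonium in through aspartase, and the commonest way to switch it on is to break the repressor, AnsR. With one copy of *ansR*, a single loss-of-function mutation does that. With two, the surviving copy goes on making repressor. A second copy sharply lowers the yield even on these nitrogen-rich plates, so her explanation is the right one.

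She can therefore work just as she intended. She grows the strain with glutamate and washes the cells, so that the supplement doesn't travel onto the selection plates. She adjusts the suspension to about 10⁸ cells per millilitre and spreads 100 microlitres on each plate. She incubates at 37°C for the full eight days, marking colonies as they appear. She restreaks each one, early or late, on the same agar to confirm that it grows without glutamate. Finally, she records the confirmed count together with the medium, the number of cells plated and the incubation time.

Tell her to keep the medium as it is and to report that suppressors are rare in the strain with two copies of *ansR*.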